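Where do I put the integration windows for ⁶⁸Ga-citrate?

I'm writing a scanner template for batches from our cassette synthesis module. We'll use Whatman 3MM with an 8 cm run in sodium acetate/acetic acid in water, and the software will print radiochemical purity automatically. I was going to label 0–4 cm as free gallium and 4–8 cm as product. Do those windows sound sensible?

Accepted answer: Set them from real controls. Apply generator eluate to one 3MM strip and your citrate to a second, just as your operators will, then develop and scan them.

The eluate is the important one. Free gallium on paper in aqueous acetate can show up twice, near the start line and again near the front. That upper peak lands where the product does, so shifting the boundary won't remove it, and your template would print too high a purity. Reports from different labs are mixed, so see what your own strips do.

No eluate activity in the product window means you can save the template for paper.

If there is some, build the template for iTLC-SG instead. The solvent is sodium acetate (1.36 g) plus acetic acid (0.58 mL) in water (100 mL). Scan fresh eluate and product controls, which should peak close to Rf 0.1 and 0.9 respectively. Place the boundary between them, at about 4 cm on your 8 cm run, and have the software print 100 × upper-window counts / whole-strip counts.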